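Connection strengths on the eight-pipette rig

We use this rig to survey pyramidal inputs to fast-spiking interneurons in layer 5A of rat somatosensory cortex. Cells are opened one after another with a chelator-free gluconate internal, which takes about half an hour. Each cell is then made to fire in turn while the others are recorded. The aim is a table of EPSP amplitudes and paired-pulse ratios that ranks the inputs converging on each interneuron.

1. Log every break-in separately. Dialysing these pyramidal cells appears to raise release probability even without chelator, nearly doubling EPSPs over 20–30 minutes while lowering failures and paired-pulse ratio. A simultaneous ranking therefore partly reflects patching order.

2. Open interneurons first and test each pyramidal cell immediately. Its earliest responses probably best represent the intact synapse.

3. Follow untreated connections for 50 minutes, giving spike pairs every 7–10 seconds. Normalise five-sweep averages to the final ten minutes to find the plateau under our conditions. Repeat for each age and connection type, since the layer 2/3 equivalent stays stable.

4. Locate any drift by replacing one partner at a time, because postsynaptic changes can mimic altered release. Hold an interneuron for at least 45 minutes, then open a fresh connected pyramidal cell. Separately, do the reverse. Expect only a fresh pyramidal cell to restart growth, but check, as the evidence is limited.

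5. Rank inputs at matched times from pyramidal break-in, tabulating early and plateau values separately. Exclude access resistance changes above 15%, which can distort measurements.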